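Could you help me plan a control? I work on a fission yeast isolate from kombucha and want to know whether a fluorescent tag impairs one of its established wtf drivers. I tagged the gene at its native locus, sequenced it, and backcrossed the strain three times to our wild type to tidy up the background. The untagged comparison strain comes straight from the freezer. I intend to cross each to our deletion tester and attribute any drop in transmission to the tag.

Your tagged strain has been through three meioses that the comparison strain has not. Each was a chance for gene conversion to copy driver sequence into a paralog, creating an antidote whose effect you would blame on the tag. Such events have rarely been traced and their frequency is unknown, so check directly.

1. Using your isolate's own genome, rank paralogs by protein similarity to the driver's poison. Prioritize antidote-only genes, including imperfect matches.
2. Amplify the target locus and candidates from unique flanks in all three strains, including the tester, and sequence them completely.
3. Align the alleles with their references, each other and the driver. Inspect last exons, repeat counts and C-terminal residues.
4. Replace any suspect stock, or delete the suspect locus in both parents. Compare crosses with and without it, since resemblance does not prove suppression.

Then calculate killing efficiency, k = 2 − 1/T, from transmission T in each clean cross. A fully effective, unlinked suppressor in one parent would halve apparent killing, which could easily pass for a partly disabled fusion protein.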